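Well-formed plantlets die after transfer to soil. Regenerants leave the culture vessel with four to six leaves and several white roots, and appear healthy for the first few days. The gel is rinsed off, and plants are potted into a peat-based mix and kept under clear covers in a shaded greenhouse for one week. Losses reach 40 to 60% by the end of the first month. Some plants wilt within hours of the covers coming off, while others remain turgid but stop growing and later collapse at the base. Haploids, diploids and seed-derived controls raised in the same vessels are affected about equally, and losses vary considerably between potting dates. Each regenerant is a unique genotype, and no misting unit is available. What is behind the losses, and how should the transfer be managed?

There are probably two causes: abrupt uncovering dries out leaves with poor stomatal control, and wet peat encourages damping-off. Firm white roots on wilted plants indicate desiccation, while soft brown roots or bases indicate rot.

1. Clone each regenerant and keep a backup in culture.
2. Loosen vessel lids five days before potting.
3. Use clean pots and equal parts fresh peat and perlite, keeping crowns above the surface and the mix barely moist.
4. Cover for a week at 22 to 25 °C, then increase venting over two weeks, stepping back at any wilting. A growth room should reduce variation between dates.
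5. If rot persists, have it identified and drench accordingly, for example with propamocarb for Pythium.

Trial this on seed-derived controls first. Collapsing plants can often be saved by rerooting healthy tips.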